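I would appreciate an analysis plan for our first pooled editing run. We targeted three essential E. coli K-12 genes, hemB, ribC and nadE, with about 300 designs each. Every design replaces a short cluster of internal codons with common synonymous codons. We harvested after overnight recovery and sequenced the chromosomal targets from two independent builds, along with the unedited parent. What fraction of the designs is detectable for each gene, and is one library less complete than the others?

Cells with a damaged essential gene can remain detectable well after editing, and how long they last depends on the gene. That is why comparisons of amino acid tolerance usually need about 15 further generations, ending when dropout has flattened in every library. Your designs all leave the protein unchanged, so there is no class of defective enzymes waiting to disappear. You are measuring editing coverage, and the recovery samples are the right ones to use.

1. Filter the reads for quality and align them to the chromosomal targets. Confirm that every designed site is covered, so that a sequencing gap is not mistaken for a failed edit.
2. Assign a read to a design only when it contains the whole cluster of intended changes. Sequencing errors rarely reproduce several specified changes together.
3. Process the parent in the same way. Choose a detection threshold above that background and apply it to all libraries.
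4. Subsample to comparable depth per design. Check that the number detected changes little as you approach full depth, since unedited cells may account for most reads. If it is still climbing, sequence the same DNA more deeply.
5. For each gene and build, divide the number of designs detected by the number ordered. Coverage above nine in ten is achievable.
6. Compare the two builds and map missing designs along each gene. Shared gaps suggest a problem with particular guides or repair templates, whereas scattered, unshared gaps suggest sampling losses. An occasional synonymous change can affect expression, so examine persistent gaps individually.
7. Report both coverage values for each gene. Treat a library as less complete if it falls short in both builds by clearly more than the builds differ from each other.

You can do all of this with the samples you have already collected.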